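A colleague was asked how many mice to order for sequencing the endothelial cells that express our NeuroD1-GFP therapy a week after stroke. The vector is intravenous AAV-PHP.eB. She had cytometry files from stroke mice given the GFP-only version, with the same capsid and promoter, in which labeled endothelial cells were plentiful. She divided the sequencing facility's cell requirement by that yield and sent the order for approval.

Hold the order, because that yield belongs to a different vector. Cargo can change which cells express an AAV. After stroke, endothelium can make up about half of labeled cells with GFP alone but around one percent with NeuroD1, so the order could fall short dozens of times over. Evidence for this is limited, so pilot NeuroD1-GFP itself in stroke mice at the planned dose, route and timing. Measure day-7 recovery and the CD31-positive fraction by cytometry. Then calculate mice per pool as cells required ÷ (GFP-positive cells recovered per mouse × endothelial fraction).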